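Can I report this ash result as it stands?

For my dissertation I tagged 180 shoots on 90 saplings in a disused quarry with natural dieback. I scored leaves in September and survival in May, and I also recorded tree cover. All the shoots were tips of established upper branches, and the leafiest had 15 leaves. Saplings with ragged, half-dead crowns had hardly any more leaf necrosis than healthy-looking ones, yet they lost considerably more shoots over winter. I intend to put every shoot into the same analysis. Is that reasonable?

Best answer: A quick pooled average would understate damage on the sickest trees if their tags had ended up on vigorous collar sprouts. Those shoots, typically carrying over 20 leaves, can show little necrosis or winter death even beneath a dying crown. But you used upper branch tips with 15 leaves or fewer, so that cannot explain your result. Go ahead with one analysis.

Start by giving each shoot a row containing its tree, plot, origin, crown status and tree cover. Add the September counts of total leaves, necrotic leaves and leaf scars, using the scars to measure defoliation.

Next, go through your May notes. Any shoot killed by a girdling lesion below that year's growth should have its survival coded as missing, as the fungus may have entered elsewhere. Then plot both outcomes against leaf number within plots as an ordinary data check.

Now fit two linked binomial models:

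logit(necrosis probability) = intercept + crown status + tree cover

logit(mortality probability) = intercept + crown status + tree cover + necrosis probability + defoliation

Each predictor gets its own coefficient. Include random effects for tree and plot in both models, changing plot to plot-by-year if you add seasons. You have no vigorous group to remove and restore, so that sensitivity check does not apply.

Your pattern is the expected one for ordinary shoots. Leaves look much alike on both kinds of tree, while the odds of shoot death are around fourfold higher where the crown has dieback. Give your own odds ratio and interval, and present it as a finding about damage, since these scores say little about transmission.

If someone continues the work, ask them to move tags from dead shoots to ordinary branches and to substitute symptomatic saplings for dead ones. That will keep the sample as comparable as it is now.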